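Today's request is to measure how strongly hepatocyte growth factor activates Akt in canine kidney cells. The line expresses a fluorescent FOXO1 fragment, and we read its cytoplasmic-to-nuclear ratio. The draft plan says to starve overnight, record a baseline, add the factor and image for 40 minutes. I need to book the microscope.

Forty minutes may capture only the misleading part. In starved MCF10A cells receiving EGF and insulin, such reporters rise transiently even with Akt blocked, becoming specific after roughly an hour. I cannot assume that timing in dog cells, so I will book six hours and pretreat separate wells with vehicle or either of two distinct Akt inhibitors. My window starts when both inhibited responses, as fractions of the vehicle response, stay near zero. Each cell's score will be its median ratio in that window minus its baseline median.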